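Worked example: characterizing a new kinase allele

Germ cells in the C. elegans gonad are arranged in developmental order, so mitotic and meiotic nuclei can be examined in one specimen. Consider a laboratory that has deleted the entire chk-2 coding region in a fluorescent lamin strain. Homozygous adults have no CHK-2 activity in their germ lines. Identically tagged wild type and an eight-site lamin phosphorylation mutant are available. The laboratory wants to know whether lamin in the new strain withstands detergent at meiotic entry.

Ordinary detergent extraction is the appropriate test. It needs support from rim-to-interior measurements in unextracted gonads when a mutation removes only some sites or only part of the relevant kinase activity. In those cases, leftover phosphorylation may permit normal extraction and conceal a redistribution defect. Here CHK-2 activity is absent, a condition expected to give clear resistance, and resistance is the property in question. The usual procedure can go ahead.

1. Dissect age-matched adults of all three genotypes. Keep some gonads from each in buffer alone to confirm that lamin is present before treatment.
2. Incubate the others in 0.5% Triton X-100 in PBS for five minutes, keeping the timing equal across strains.
3. Fix in 2% formaldehyde for ten minutes, wash, and image within a day using consistent confocal settings.
4. Locate the mitotic and early meiotic regions. Animals without CHK-2 lack the usual crescent-shaped nuclei, so use position along the gonad or an independent marker of meiotic entry.
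5. Measure background-subtracted rim intensities. For each gonad, calculate retention = 100 × mean early meiotic rim intensity/mean mitotic rim intensity. Mitotic nuclei make a good internal reference because they withstand the treatment.
6. Compare retention between genotypes, treating each gonad as one replicate and choosing the sample size from pilot variance.

Read the controls first. Wild type should lose signal at meiotic entry and become resistant again by mid-pachytene, whereas the eight-site mutant should keep its signal. If early meiotic rims remain bright in wild type, repeat the extraction before interpreting the new strain.

With sound controls, retention clearly above wild type and similar to the resistant control shows that the deletion prevents lamin from becoming normally extractable. That answers the laboratory's question. The result does not measure mechanical stiffness or establish that CHK-2 phosphorylates lamin directly.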